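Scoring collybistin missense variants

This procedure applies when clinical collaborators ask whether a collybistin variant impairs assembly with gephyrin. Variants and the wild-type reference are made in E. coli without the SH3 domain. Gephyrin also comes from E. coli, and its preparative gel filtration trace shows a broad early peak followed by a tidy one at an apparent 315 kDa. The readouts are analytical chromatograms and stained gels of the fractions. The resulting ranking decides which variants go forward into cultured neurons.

1. Save gephyrin's higher oligomers, near 1.2 MDa, and pool them separately from the 315 kDa trimers. The tidy trimer peak is tempting, but in plain buffer it gives no complex that survives the column, even with the SH3 domain removed. Every variant would look defective, as would the reference. Assembly probably requires E-domain dimerization, which trimers suppress.

2. Dissolve dried Folch fraction I brain lipids in buffer with 1% dodecyl maltoside (DDM). These lipids let trimers assemble and improve the yield from higher oligomers.

3. Using wild-type collybistin, test each gephyrin pool with and without lipid. Combine the proteins, and lipid where included, at about 17 µM each. Leave for 30 minutes on ice, then centrifuge to remove precipitate.

4. Run Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl. Include 0.01% DDM for lipid samples to maintain micelles. Expect the most void complex, apparently above 5 MDa, from higher oligomers plus lipid, less with either factor alone, and none from plain trimers. These expectations rest on limited evidence, so confirm them for your batch.

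5. Run each protein alone with the same micelles, since lipid itself shifts collybistin. DDM alone should not improve assembly, and dimerization-deficient gephyrin should give none. Check receptor-loop binding by the early pool, because retained activity argues against denatured aggregate.

6. Run the variants beside wild type with one gephyrin pool and one lipid condition, preferably higher oligomers plus lipid. Otherwise, pooling differences can pass for mutation effects.

7. Rank by void peak height and by each protein's void share, which is its void band intensity divided by its summed intensity across the void, free gephyrin and free collybistin fractions. Report low scores as impaired stable assembly. Weak binding may persist, and void elution gives neither true mass nor stoichiometry.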